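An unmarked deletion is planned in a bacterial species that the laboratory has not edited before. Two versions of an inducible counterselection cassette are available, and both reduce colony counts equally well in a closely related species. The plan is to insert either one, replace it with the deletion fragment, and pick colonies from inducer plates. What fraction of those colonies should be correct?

Colonies arise from replacements, at frequency f, and escapers, at 1/R, where R is uninduced divided by induced CFU/mL. The correct fraction is therefore about f/(f + 1/R). At f = 0.001, that is half when R is 1,000, but one in a thousand when R is one.

One repressor residue can make that difference, even between versions that match in a relative. This is known from only a few streptococci, so measure your own R. Sequence both cassettes, insert each at your locus, and plate with and without inducer. Require R of at least 1,000 and normal uninduced growth. Both may fail.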